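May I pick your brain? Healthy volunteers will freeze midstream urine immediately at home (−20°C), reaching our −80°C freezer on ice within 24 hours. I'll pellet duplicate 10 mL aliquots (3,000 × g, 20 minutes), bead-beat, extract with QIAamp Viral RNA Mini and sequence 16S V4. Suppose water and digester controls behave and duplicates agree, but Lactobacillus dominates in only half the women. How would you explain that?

If this result were wrong despite good controls, the fault would probably lie before extraction. Duplicates share their collection and storage history, while water and digester controls do not reproduce what happens to cells in urine.

Home freezing is one such step. To displace a dominant Lactobacillus population, from roughly 80% to 30% of reads, storage would need to impose about a ninefold relative bias. Bacteria do not grow appreciably at −20°C, and little growth or DNA degradation is expected within a day spent frozen or on ice. Thawing may rupture some cells, whose DNA would then be lost in the supernatant, but thick-walled lactobacilli withstand this comparatively well. They also pellet adequately at 3,000 × g for 20 minutes and are opened by bead-beating. A large bias against them in half the samples is therefore unlikely.

Collection is the other unseen step. Midstream urine picks up urethral and vulvovaginal organisms, which can outnumber bladder bacteria. That limits claims about anatomical origin, but it commonly adds Lactobacillus and does not invalidate a description of voided urine.

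The likeliest explanation is ordinary biological variation. Lactobacillus dominance is common but far from universal in healthy women, who may instead carry communities rich in Gardnerella, Prevotella or Streptococcus, or a mixture with no dominant genus. About half is plausible, depending on age, menopausal status, hormone use and sexual activity. The finding can be reported as real variation in the voided urinary microbiota, without changing the protocol.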